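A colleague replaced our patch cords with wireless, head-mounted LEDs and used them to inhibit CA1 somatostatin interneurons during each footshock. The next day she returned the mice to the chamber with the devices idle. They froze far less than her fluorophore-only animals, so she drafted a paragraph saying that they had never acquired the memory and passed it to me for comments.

That claim is premature, because a memory acquired during inhibition may surface only when inhibition returns. She should run two minutes dark, three lit at training settings, and two dark, without shocks, in both the original chamber and an unfamiliar one, counterbalancing order. Somatostatin inhibition can work somewhere new, whereas other manipulations may need the original surroundings. She should then compare lit-minus-baseline freezing with controls. A reversible excess, absent in opsin mice shocked without light, means a memory formed. Findings vary between labs, so she must check this with her own devices.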